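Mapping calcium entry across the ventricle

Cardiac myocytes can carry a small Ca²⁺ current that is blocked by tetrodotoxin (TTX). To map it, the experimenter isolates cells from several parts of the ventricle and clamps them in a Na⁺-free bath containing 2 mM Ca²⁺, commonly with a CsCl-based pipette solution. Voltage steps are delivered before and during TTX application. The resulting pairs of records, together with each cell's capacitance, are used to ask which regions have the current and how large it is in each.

The choice that matters most is the pipette cation, which should be impermeant N-methyl-D-glucamine (NMDG⁺). Cs⁺ and K⁺ pass slightly through Na⁺ channels, and because they are so concentrated, their efflux can outweigh Ca²⁺ influx. TTX stops both movements, so subtraction returns their sum. A region with modest Ca²⁺ entry, such as the mouse left ventricular apex, can then appear to have none.

Fill pipettes with 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, brought to pH 7.3 with HCl. Exclude Cs⁺, K⁺ and Na⁺ from both pipette and bath, including their titrants. From a holding potential of −100 mV, step from −90 to −25 mV in 5 mV increments. Repeat in at least 10 µM TTX, subtract these records from the controls, and divide by capacitance. Compare complete current–voltage curves obtained with identical solutions.

Examine each cell before averaging. An outward difference current calls for longer dialysis and a check for drift. Direct support for this substitution is limited to mouse cells at room temperature, so verify it in other preparations by trying both pipette solutions.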